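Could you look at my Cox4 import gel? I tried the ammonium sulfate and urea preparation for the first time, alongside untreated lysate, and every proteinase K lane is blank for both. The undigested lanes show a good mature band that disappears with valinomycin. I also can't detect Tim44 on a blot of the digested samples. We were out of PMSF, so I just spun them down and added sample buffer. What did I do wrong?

Almost certainly the proteinase K was still active. Spinning leaves some behind, and it works well in SDS, so it digested everything once the mitochondria dissolved, including Tim44. Your urea preparation imported fine.

Next time, digest with 50 µg/ml proteinase K for 15 minutes on ice, then add 2 mM fresh PMSF for 10 minutes. Spin, wash with buffer containing PMSF, add hot sample buffer and heat immediately at 95 °C. Without PMSF, use AEBSF or precipitate with 10% TCA.

Test this on mitochondria alone first: Tim44 should survive while Tom70 disappears. If Tim44 still vanishes, check the protease dilution and that your buffers contain osmotic support and no detergent.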